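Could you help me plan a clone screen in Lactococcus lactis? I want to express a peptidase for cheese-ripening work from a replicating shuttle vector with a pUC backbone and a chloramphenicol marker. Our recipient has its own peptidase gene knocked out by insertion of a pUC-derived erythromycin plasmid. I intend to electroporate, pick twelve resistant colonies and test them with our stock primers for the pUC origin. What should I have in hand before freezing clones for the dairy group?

Run those primers on the untransformed recipient first, and recover intact plasmid from any clone you intend to freeze. Your knockout probably left the pUC origin in the chromosome, in which case cells will give a band whether or not they took up anything.

Leftover vector DNA is a known problem in engineered Bacillus subtilis, where a matching shuttle vector may also recombine into the chromosome and give resistant clones without free plasmid. In your Lactococcus, treat that integration as a risk to check.

1. Compare the knockout plasmid with the shuttle vector, including their selection markers.
2. Replace any primer pair that amplifies the recipient. A pair specific to your new cassette will show its presence, though not its location.
3. Miniprep several transformants using a lactococcal protocol with a lysozyme step.
4. Run uncut and digested samples beside the original plasmid, looking for free plasmid and every expected fragment. This won't exclude an additional integrated copy.

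If many clones lack the plasmid, first try a recipient with a clean deletion. Otherwise, freeze those with the full pattern.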